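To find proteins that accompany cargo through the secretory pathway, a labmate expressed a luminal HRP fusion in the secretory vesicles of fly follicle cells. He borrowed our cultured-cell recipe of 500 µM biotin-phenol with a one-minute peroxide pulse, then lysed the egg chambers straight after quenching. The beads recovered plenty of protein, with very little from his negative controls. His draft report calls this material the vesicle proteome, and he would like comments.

Peroxidase-generated biotin marks wherever the radicals react, and in tissue that can be micrometres from the enzyme. With this recipe, plasma membrane or extracellular matrix may outshine the vesicles while negative controls stay empty. The name "vesicle proteome" is therefore premature.

He should fix some egg chambers, stain both fusion and biotin, and reduce the substrate until the two patterns agree. The series should reach 5 µM, since even a few tens of micromolar can be excessive for vesicles. Another organelle, or a move to whole ovaries, calls for a fresh series.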